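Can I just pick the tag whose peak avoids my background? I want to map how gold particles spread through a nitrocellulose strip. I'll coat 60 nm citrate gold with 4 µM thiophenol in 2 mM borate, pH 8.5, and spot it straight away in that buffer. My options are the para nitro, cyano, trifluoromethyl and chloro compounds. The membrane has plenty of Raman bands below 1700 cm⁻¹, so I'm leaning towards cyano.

Yes, with those four you can let the spectrum decide. Picking by peak position goes wrong on this colloid when the candidates include good electron donors, namely para amino, hydroxy or methoxy, because those aggregate the particles during coating. The dividing line is a Hammett σp of around −0.2. Everything you list lies comfortably above it, and all four leave freshly coated gold dispersed at your dose and in your buffer. You would retain no extra colloid by taking nitro for its higher value.

That leaves the membrane background, which you have judged correctly. The cyano band near 2225 cm⁻¹ sits well clear of the crowded region, while the other three would have you looking for marker bands among those of the nitrocellulose.

Coat the gold, spin it down, resuspend it in your borate and spot it as planned. Record an unspotted area for the baseline, then build your map from the integrated nitrile band. Go with cyano.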